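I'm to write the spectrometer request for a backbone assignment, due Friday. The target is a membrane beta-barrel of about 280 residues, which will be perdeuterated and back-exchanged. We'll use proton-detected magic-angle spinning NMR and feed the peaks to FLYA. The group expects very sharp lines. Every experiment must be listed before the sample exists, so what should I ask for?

My starting list is (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. But I should expect those to give only around 70 confidently assigned residues, a quarter of the chain. Sharp lines are no reason to promise more, since coverage can be that low with excellent resolution.

The biggest improvement I can plan for is one complete extra pair, which should take us to roughly 140. That could be the 4Ds, (H)COCANH and (H)(CO)CACONH, or the nitrogen-linking 3Ds, (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. It isn't known which gives more per day, so I'll choose for convenience. Our processing is already set up for 3Ds.

Should I request everything? Spectra beyond the first pair would probably add only 15 to 30 residues, which makes a much weaker case for magnet time. I do need desk time to verify FLYA's output against the spectra.

The request will list the standard six and both nitrogen-linking experiments, with about half the sequence as the stated target.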